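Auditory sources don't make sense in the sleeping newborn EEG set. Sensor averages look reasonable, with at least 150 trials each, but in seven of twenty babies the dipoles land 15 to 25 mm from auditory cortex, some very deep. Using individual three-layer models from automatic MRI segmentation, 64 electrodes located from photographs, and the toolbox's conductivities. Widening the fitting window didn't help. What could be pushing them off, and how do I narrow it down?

If you're fitting one dipole, my first suspect is that it's trying to explain both auditory cortices, which pulls it deep towards the midline. Refit with a symmetric pair seeded in the superior temporal regions, using about 40 to 50 ms around the rise and peak of the main response. Wider windows tend to mix generators. If you already fit a pair, start with the head models.

Automatic segmentation often fails on newborn skull, which is only 1 to 2 mm thick, and that could explain why only some babies are affected. Overlay the boundaries on each MRI, looking for thick skull, touching surfaces or clipped temporal lobes, and correct them. If the outer scalp is off and came from FSL Betsurf with both T1 and T2, redo that surface by thresholding the T1, since adding T2 can worsen its fit in newborns. Next, display the electrodes on the scalp. Photograph fits can be tilted, mis-scaled or mirrored, so recheck the fiducials and channel order, especially if electrodes sit more than about 5 mm off before projection.

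The default conductivities are probably adult values, with the skull far too resistive. Try 0.33 S/m for brain and scalp, and sweep the skull from 0.03 to 0.2 S/m, since the newborn value is uncertain. Use one value for everyone. An overly resistive skull usually pushes dipoles outwards, though, so it's unlikely to explain the deep ones.

To separate these quickly, take three bad babies and three good ones and change one thing at a time. After trying the paired fit, run each bad baby's data through a good baby's model and electrode positions. If the sources become sensible, the original geometry is at fault. If they stay deep, check bad channels and that data and model use the same reference, then fit odd and even trials separately. Disagreement beyond about 10 mm suggests noise, even with 150 trials. Try a 1 Hz high-pass filter and separate active from quiet sleep.

If the fits remain unstable, fix regional sources in each baby's auditory cortices and analyse their waveforms. Errors around 10 mm are unsurprising even with good newborn models.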